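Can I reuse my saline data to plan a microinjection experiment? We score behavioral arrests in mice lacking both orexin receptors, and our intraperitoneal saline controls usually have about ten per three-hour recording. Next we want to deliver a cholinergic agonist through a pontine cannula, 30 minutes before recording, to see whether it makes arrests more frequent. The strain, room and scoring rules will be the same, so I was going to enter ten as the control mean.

Enter 0.5 instead. Intraperitoneal saline leaves arrests near their usual frequency, but a pontine implant combined with a recent infusion can leave only about a twentieth of them. Expect most control recordings to be empty.

Fortunately, you are looking for an increase. Calculate the number of mice as 7.85 × [1/m + 1/(Rm)] / (ln R)², with m the vehicle count per mouse summed over sessions and R the fold change. This gives 80% power at a two-sided 5% level in a crossover. At m = 0.5, a fivefold rise takes about eight mice, a doubling about 50, and a halving about 100. Treat those as minimums, and repeat the calculation at 0.2 and 1.

The planning figure rests on limited evidence. Replace it by recording a few animals before surgery, after recovery without infusion, and after vehicle.

Give every implanted mouse both treatments in random order, four or five days apart. Report preoperative counts too, because a rise that stays below them might partly be the agonist undoing the procedure's effect.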